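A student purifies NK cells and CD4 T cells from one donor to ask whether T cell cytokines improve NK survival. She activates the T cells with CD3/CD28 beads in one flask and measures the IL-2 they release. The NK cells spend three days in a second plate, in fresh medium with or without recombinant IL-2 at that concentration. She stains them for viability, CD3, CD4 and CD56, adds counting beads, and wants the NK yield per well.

**1. When does excluding CD3-positive events undercount NK cells?**

It can do so after direct culture with activated T cells, because NK cells pick up CD3 during contact. They must then be identified by a label applied beforehand or by positive NK markers.

**2. Could that have happened here?**

No. Her NK cells grew in their own plate with recombinant cytokine, so no activated T cells touched them.

**3. How should she measure yield?**

She should gate live CD3−CD56+ singlets as usual and convert events to cells per well using the counting beads.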